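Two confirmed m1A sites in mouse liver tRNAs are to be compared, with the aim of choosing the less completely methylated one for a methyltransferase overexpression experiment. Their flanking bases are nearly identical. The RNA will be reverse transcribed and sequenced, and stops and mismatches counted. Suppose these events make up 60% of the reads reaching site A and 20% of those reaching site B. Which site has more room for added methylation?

Follow the enzyme to the site. At unmodified A it normally inserts T and continues. At m1A it can stop, insert a wrong base, or insert T and leave no trace. Call the methylated fraction θ and the probability of a visible outcome p. With little background and even cDNA recovery,

signal = (stopped reads + mismatched reads)/all arriving reads ≈ θ × p.

Because p is at most one, the signal serves as a plausible floor for θ. Site B could be 20% methylated and fully detected, or heavily methylated and mostly missed. Extra depth only sharpens the product without separating its factors.

Between sites,

signal A/signal B ≈ (θA/θB) × (pA/pB).

Choosing B from these reads assumes that the last factor is near one. In yeast 25S rRNA copied with SuperScript III, that assumption fails: equally methylated positions 645 and 2142 give very different signals, although their neighbouring bases appear similar. How often it fails in other RNAs, including mouse tRNAs, is unsettled.

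Record A as plausibly at least 60% methylated and B as plausibly at least 20%, and choose the target from an independent measurement of each site.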